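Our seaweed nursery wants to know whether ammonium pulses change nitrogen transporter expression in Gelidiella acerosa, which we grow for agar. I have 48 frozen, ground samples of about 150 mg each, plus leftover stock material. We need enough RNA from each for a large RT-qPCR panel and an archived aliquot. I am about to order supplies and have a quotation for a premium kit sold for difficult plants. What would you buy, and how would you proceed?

Buy a standard plant RNA kit with guanidine lysis and silica columns, along with DNase. Gelidiella is an agar-producing red, and its polysaccharide is no reason to pay for a specialist kit, which can yield far less. Nor should you turn to CTAB/LiCl, which mainly benefits brown seaweeds laden with phenolics and alginate. Reds have fewer interfering compounds, so stopping RNases promptly and avoiding precipitation losses probably matter most. Columns typically give around four times the CTAB yield or more, usually with less degradation.

Keep each powder frozen until it meets the lysis buffer, and vortex immediately. Spin out the debris, add ethanol to the cleared liquid as the kit directs, then bind, wash and elute. Include the DNase treatment before reverse transcription.

Only a couple of agar producers underpin this advice, so try three portions of one batch of stock powder before ordering everything. Require adequate yield and a 28S/18S ratio of 1.0 or higher. Absorbance ratios should be near 2, although they can mislead below about 80 ng/µL.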